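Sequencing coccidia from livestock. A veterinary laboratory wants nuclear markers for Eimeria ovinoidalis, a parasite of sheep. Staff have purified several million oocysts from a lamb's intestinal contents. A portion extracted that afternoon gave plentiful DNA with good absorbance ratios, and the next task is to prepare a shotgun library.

A hasty reading would credit that yield to the parasite, although fresh preparations can give hardly any Eimeria reads. Keep the remaining oocysts agitated in 2% potassium dichromate near 21°C for five weeks before washing and extracting. Nuclear coverage may improve by tens of times, mostly long after sporulation, probably because host and bacterial DNA breaks down. The delay costs virtually nothing in organellar reads. This schedule is borrowed from limited experience with E. tenella, so assay weekly aliquots by qPCR and proceed when parasite nuclear copies per nanogram stop rising.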